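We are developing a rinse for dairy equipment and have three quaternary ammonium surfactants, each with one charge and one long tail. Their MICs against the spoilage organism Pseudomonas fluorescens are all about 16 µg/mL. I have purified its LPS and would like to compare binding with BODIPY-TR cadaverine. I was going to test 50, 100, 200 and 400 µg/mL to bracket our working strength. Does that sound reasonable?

Your lowest dose is already about three times the MIC. With singly charged surfactants, fluorescence can turn downward from roughly twice the MIC, so your whole series might understate binding. The probable reason is that surfactant and LPS form micelles together, where freed dye crowds and quenches itself. Neither an LPS-free blank nor staying below the surfactant's critical micelle concentration rules this out.

Plan on 2, 4, 8 and 16 µg/mL, as considerable displacement may appear by 4 µg/mL. That guidance has a narrow basis in E. coli LPS, so first take one surfactant up to 64 µg/mL with your own preparation. Keep LPS, dye, buffer and timing unchanged afterwards. Move the series down if it peaks early, or extend it by doubling if the response is small and still climbing.

For each well, subtract the LPS-plus-dye baseline, divide by the increase given by 60 µg/mL colistin, and multiply by 100. Rank at equal molarity where the curves climb. Show any falling points in your report, but do not fit them.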